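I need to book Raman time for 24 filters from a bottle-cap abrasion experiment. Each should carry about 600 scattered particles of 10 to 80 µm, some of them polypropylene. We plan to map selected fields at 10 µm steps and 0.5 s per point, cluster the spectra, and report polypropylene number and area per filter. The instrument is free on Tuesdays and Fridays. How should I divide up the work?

The timetable rests on brief readings being good enough to outline things as well as name them. That is doubtful for any object whose signal dwindles at its margins. The classifier keeps the convincing middle and discards the rest, and small objects may have no convincing middle at all.

Your fragments could therefore shrink or vanish, making the caps seem to shed less than they do. Some may also break into several patches, which makes the count erratic. Fast maps can read low by perhaps twofold in number and threefold in area, but the evidence is thin and other laboratories' findings vary, so those aren't correction factors.

I would book time for optical sizing followed by individual identification. Photograph each clamped filter in darkfield and detect particles with a local threshold validated on hand-marked images. Give each selected particle about 20 s near its centre. All 600 would need 3 hours 20 minutes of acquisition, whereas a random 200 need about 67 minutes, plus imaging and stage travel. With that subsample, multiply the confirmed count and summed optical area by three. Spend part of the first session running your proposed map over a field measured this way, and overlay the two to see how much it recovers.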